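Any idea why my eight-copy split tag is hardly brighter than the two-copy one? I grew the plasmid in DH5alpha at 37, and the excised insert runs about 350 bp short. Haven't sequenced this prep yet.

Your plasmid has most likely lost repeats by recombination. Assuming a GFP11-sized tag, each copy plus linker is about 60 to 65 bp, so a 350 bp deletion leaves two or three copies, which fits the brightness. Identical tandem repeats can collapse even in a recA strain like DH5alpha.

Send this prep for whole-plasmid sequencing, and digest it alongside the original DNA and the two-copy construct on a 1.5 to 2% gel. A ladder or faint full-length band means a mixed population, from which you may be able to rescue an intact clone.

Retransform your earliest stock into NEB Stable or Stbl3 and grow both plates and cultures at 30°C, harvesting before they sit in stationary phase. Screen eight to twelve colonies, including small ones, by digest, since PCR across repeats can create its own ladder. Sequence a full-length clone, freeze a glycerol stock straight away, and repeat the digest after every scale-up.

If every clone is short, have the array resynthesized with different synonymous codons in each repeat and varied linkers.

When you retest brightness, normalize to a cotransfected marker of another color. If a verified eight-copy construct is still dim, increase the amount of large fragment, which can become limiting. If that doesn't help, blot for your protein, since long arrays can lower expression and four copies may work better. If the tag is mNeonGreen3A, even intact arrays gain little, probably because the strands stick together. In that case, trim the final Asp-Met-Met from each repeat and test versions ending in one or two added aspartates beside the original array.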